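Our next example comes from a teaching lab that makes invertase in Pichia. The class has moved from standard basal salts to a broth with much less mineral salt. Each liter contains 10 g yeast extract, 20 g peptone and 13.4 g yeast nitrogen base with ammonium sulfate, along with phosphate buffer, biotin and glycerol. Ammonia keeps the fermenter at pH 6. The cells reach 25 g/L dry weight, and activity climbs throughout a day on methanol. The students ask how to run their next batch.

Most of you would repeat the recipe, leave the ammonia on automatic, and harvest once there is enough intact enzyme. Here, you would be right.

When would lowering the salts make me hesitate? It would be when someone simply makes basal salts at one-fifth strength. That medium gets its initial nitrogen from the ammonia needed to neutralize its acid, so less acid means a much smaller store. Proteolysis can then strike so quickly that yesterday's product is entirely gone today. For that medium, we include about five grams of ammonium chloride per liter from the beginning.

Now look at what these students weighed out. Their yeast nitrogen base brings ten grams of ammonium sulfate per liter, which is about 150 millimolar ammonium. They also have thirty grams of peptone and yeast extract, full of peptides and amino acids. None of that depends on neutralizing acid, and together it comfortably covers this amount of biomass.

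So they should make the same broth again, take their routine activity readings, confirm the product on a reducing gel, and harvest as usual.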